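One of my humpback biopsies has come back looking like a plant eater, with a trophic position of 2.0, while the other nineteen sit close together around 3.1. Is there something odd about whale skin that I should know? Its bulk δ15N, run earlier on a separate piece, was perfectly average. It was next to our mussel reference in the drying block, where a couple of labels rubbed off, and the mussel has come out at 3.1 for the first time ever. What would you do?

The whale and the mussel have almost certainly been swapped. A trophic position of 2.0 is just what a mussel should give, 3.1 matches your other humpbacks, and the labels came off while the tubes were side by side. Whale skin can read low with the standard equation, but that would affect all twenty and wouldn't raise the mussel.

Start with the data you already have. Compare the individual amino acid δ15N values and relative peak areas of the odd whale with earlier runs of your mussel reference, then compare the supposed mussel with the other nineteen whales. The reference should have a very repeatable pattern, so a match in both directions would be convincing. Check any other tubes that lost their labels too, because a swap between two whales wouldn't show in trophic position.

If you have tissue left, prepare that biopsy again from the original material, alongside a fresh portion of mussel. The remainder of the piece used for bulk analysis would do, and a few milligrams dry is usually enough. Reinjecting the existing vials won't settle it, since they would carry the same mix-up. I'd expect about 3.1 for the whale and 2.0 for the mussel. In the unlikely event that the whale stays low, look at its phenylalanine peak for coelution or poor integration before considering biology.

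If there's no tissue left, it is reasonable to reassign the results, provided the patterns match clearly and only those two tubes are in doubt. Keep the original records, document the correction, and check that your conclusions hold without that animal. If its identity remains ambiguous, leave it out, as nineteen consistent whales are still a good dataset.

Tell whoever maintains the reference records so that the 3.1 stays off the control chart, and make sure it wasn't used to correct the batch. Next time, scribe the IDs onto the glass and note each tube's position in the block.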